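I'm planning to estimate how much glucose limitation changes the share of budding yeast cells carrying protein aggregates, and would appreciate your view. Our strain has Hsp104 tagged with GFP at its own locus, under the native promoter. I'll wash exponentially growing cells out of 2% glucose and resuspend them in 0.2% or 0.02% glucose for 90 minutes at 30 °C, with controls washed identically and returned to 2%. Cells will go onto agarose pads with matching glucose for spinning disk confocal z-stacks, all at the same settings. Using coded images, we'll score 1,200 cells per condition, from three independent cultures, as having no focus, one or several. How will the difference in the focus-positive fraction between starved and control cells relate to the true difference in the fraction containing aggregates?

Hsp104-GFP is spread through the cell until it binds aggregated protein, which concentrates it into a spot brighter than its surroundings. A focus therefore depends on there being something to bind.

Glucose limitation does induce HSP104, so could extra reporter alone create positive cells? It would have to cluster by itself, or reveal many deposits that control cells had too little reporter to label. However, Hsp104 is already abundant in growing cells and remains soluble at induced levels. Reduced translation and GFP maturation time limit the extra fluorescence within 90 minutes, and extra unbound reporter raises the background against which spots must stand out. Induction could affect focus intensity, but it should have little effect on scoring none versus at least one.

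With matched washes, matching pads and blind z-stack scoring, your measured difference should be a good estimate of the true difference in cells carrying microscopically visible aggregates. Report starved minus control for each glucose level, with confidence intervals based on the three independent cultures.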